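A mouse that loses interest in a two-choice task keeps picking the same side. I read today that such spells supply so many errors that, over all trials, mice seem to repeat mistakes, although attentive mice tend to switch after them.

I also read about motion-sensitive neurons. A flickering bar excites many overlapping inputs, and recording their sum conceals differences in the regions they cover, differences that can generate direction preference in models. In both cases, the total misrepresents parts that behave differently.

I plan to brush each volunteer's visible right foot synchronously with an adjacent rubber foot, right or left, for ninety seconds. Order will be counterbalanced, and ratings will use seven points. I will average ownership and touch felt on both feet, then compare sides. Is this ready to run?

My average is another such total. Ownership corresponds to the attentive trials or the distinctive inputs, and doubled touch could be what buries it. With hands, a wrong-sided model seems to preserve doubled touch while losing ownership, though the evidence is thin. For feet I can only suspect this. I would expect shrinkage, without the reversal seen in mice, and might wrongly decide that either foot is equally acceptable.

So it isn't ready. Unlike the mouse's attention, my components need no inferring, since I ask about each. I will run the paired test on side-neutral ownership items alone and keep touch secondary. First I will pilot both feet, plot each rating's difference, and set the sample size from ownership.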